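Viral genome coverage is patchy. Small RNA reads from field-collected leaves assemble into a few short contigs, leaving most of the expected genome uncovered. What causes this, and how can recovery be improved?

The likeliest cause is too few viral reads, because titre is low, pooling has diluted an infected plant, or degraded host RNA has swamped the library. Some infections, notably in wild perennials, also yield very little viral small RNA, possibly because silencing is weak. Viral small RNAs also cluster in hotspots, so assembly breaks in the thin stretches between them.

To diagnose it, trim adapters, keep 18 to 26 nt reads and map them to the closest reference, allowing one or two mismatches. Thin coverage throughout suggests low abundance or weak silencing, while a smear of read lengths across the whole library, without 21 to 24 nt peaks, suggests degradation. Good mapped coverage with few contigs points to assembly settings. Deep coverage only in conserved regions suggests a divergent virus, although mostly 24 nt reads on isolated fragments may come from an integrated viral sequence. Real infections can also give sparse 24 nt or mixed-length reads, so check by RT-PCR before dismissing them.

Try reanalysis first. Subtract host reads, assemble with Velvet or SPAdes across k-mers of about 13 to 21, and merge the contigs. Search with BLASTx to catch divergent pieces, then extend by repeatedly mapping reads to your updated consensus.

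If reads are scarce, find the best individual plant by RT-PCR and sequence it alone to 20 to 30 million reads, using flash-frozen young leaves and an extraction that retains small RNAs. Close a few gaps by RT-PCR and Sanger sequencing, and the ends by RACE. If most of the genome is still missing, or most plants in the pool were already positive, switch to rRNA-depleted total RNA sequencing, which assembles much more easily and does not depend on silencing.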